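A membrane biochemist would expect vesicles that work for the yeast tethering complex HOPS to serve for its relative CORVET. But CORVET needs five to ten times more of the lipid PI3P, as well as suitable surrounding lipids, and on the borrowed recipe it appears unable to link membranes.

Touch testing offers a second case. Calibrated filaments that make a rat lift its paw often draw no reaction from its chin during feeding, until the series is extended to higher forces. In both, an inherited test never reaches the point at which the new subject responds.

**Apply it.**

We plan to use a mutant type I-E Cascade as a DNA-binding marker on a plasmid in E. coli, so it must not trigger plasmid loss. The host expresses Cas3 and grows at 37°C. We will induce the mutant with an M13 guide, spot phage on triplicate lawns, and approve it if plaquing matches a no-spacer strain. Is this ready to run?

Approval rests on silence in an assay established with a stronger performer, and silence may only mean falling short of its threshold.

| Role | Vesicles | Rat | CRISPR |
|---|---|---|---|
| Ready responder | HOPS | Paw | Parent |
| Inherited test | Low PI3P | Light filaments | Plaques |
| Overlooked responder | CORVET | Chin | Mutant |

We might therefore approve a complex that attacks the plasmid it should mark.

The plan isn't ready. Weakened interference can vanish in plaque assays, probably masked by successive infections. Unlike lipid or force, more phage won't expose it. Limited evidence supports transformation instead, although the parent's effect is smaller there.

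Induce first, prepare three independent competent batches, and electroporate 10 ng each of empty, target and escape-mutant plasmids. Calculate log10(empty/target efficiency), subtracting the no-spacer value. The parent should give about 2, and the escape plasmid no reduction. A reasonable working rule is to approve the mutant only if its confidence interval includes zero and excludes 0.5.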